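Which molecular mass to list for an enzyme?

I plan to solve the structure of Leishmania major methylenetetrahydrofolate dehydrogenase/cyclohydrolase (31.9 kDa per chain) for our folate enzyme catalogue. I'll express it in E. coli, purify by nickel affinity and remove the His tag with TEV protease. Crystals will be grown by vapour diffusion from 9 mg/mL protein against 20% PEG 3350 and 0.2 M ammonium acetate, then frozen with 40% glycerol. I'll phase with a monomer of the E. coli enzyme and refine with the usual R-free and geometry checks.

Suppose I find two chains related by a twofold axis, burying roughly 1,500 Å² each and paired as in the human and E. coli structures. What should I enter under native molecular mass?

Diffraction reports how chains are arranged in a crystal, so native mass is an inference from their contacts. The relevant risk is that concentrated protein and PEG have packed a monomeric enzyme into an apparent dimer. A twofold axis alone would not exclude this, since such axes are common in lattices.

A true monomer, however, would be expected to make assorted small contacts, typically burying a few hundred square ångströms each and bearing no particular relation to those of its homologues. Here roughly 1,500 Å² is buried per chain, well within the range for stable dimers, and the pairing matches the dimeric human and E. coli enzymes. Accidental packing is very unlikely to reproduce that conserved interface. Nor could the phasing model have imposed it, because the search used a monomer and the diffraction data determine where each copy sits. The tag has been removed, and glycerol is added only after the crystal has formed.

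The entry should be approximately 64 kDa (2 × 31.9 = 63.8 kDa), homodimer, annotated as calculated from the chain mass and the crystallographic assembly. Size exclusion with light scattering would provide a measured solution value, but is not needed to justify that entry.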